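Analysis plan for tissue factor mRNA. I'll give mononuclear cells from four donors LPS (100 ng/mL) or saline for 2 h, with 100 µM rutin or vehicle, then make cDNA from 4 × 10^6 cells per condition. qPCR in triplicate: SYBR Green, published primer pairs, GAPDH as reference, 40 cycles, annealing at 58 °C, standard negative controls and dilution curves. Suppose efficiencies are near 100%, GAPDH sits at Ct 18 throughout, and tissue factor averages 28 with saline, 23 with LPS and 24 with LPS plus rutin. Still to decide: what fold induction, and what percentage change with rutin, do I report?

Report about 32-fold induction by LPS and about 50% less tissue factor mRNA with rutin, which leaves a 16-fold induction over saline.

GAPDH is constant, so the ΔCt values are 10 for saline, 5 for LPS and 6 for LPS plus rutin. With doubling at each cycle, five cycles gives 32-fold, four gives 16-fold, and the one-cycle delay with rutin is a halving.

SYBR Green would also detect primer dimers, but these usually emerge in the mid-30s or later, well beyond Cts of 23–28. Dimers abundant enough to matter would appear early in the no-template controls and flatten the dilute end of the standard curves, which does not fit efficiencies near 100%. No adjustment is needed.

For the final figures, average the technical triplicates, calculate ΔΔCt within each donor and run paired comparisons on the ΔCt values, with n = 4. Present geometric mean fold changes with confidence intervals and individual donor points, since the consistency of that one-cycle shift determines how firmly the 50% reduction can be stated.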